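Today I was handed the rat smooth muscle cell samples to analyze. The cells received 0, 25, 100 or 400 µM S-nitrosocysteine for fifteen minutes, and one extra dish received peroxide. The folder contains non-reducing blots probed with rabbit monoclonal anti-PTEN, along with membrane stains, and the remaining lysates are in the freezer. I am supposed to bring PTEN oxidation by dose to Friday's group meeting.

This antibody may largely miss what S-nitrosocysteine makes, however good the peroxide lane looks. Oxidation would then show up as fading, and oxidized/(oxidized + reduced) would undercount it. I will take R as the reduced band over total-protein stain and graph its loss, 100 × (1 − R_dose/R_untreated).

Before calling that oxidation, I need to bring the signal back. I will split the lysates among vehicle, 20 mM DTT and 20 mM ascorbate that I have checked on a known S-nitrosothiol. Recovery only with DTT would support a poorly detected disulfide.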